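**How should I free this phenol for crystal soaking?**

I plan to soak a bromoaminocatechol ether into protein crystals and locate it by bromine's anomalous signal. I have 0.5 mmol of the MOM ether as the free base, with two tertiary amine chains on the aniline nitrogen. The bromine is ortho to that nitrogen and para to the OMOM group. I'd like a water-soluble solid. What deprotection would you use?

**Best answer**

Start by asking what else in the molecule could respond to the treatment. Conditions that drive one transformation often drive another, and its products travel along with the one you wanted. In some RNA sequencing preparations, for instance, the primer ends up in false tags, possibly because the copying enzyme acts on its free end too.

You need acid, and your ring is electron-rich enough that acid can probably protonate the brominated carbon, letting halide take the bromine away. Any ligand so altered might still bind, and you would misread a weak bromine signal as poor occupancy.

The particular trouble with this substitution pattern is that HCl can give the aryl chloride as well as the debrominated compound. Choose an acid whose halide matches the ring. Dissolve your material in 5 mL of dry methanol, cool to −60 °C and slowly add 0.15 mL of acetyl bromide to generate HBr. After 30 minutes, let it stir at room temperature for about 12 hours. Confirm by LC-MS that nothing appears 44 or 78 units below the ⁷⁹Br product, and evaporate without aqueous workup to obtain the hydrobromide.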